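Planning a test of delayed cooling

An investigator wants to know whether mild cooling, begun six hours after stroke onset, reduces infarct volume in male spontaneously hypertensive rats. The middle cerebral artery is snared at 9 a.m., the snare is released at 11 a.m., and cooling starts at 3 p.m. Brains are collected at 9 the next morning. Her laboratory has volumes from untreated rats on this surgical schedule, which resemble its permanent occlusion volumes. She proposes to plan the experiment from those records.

An infarct measured at 24 hours reflects the damage done during occlusion, the tissue rescued by reflow, and any injury that reflow adds. In this strain, release at two to four hours gives roughly the permanent volume. Release at six hours can give about 1.5 times as much, so the early plateau cannot be extended to late reopening. Laboratories have had mixed results on this point, and anyone reopening late should check it against a permanent group.

Here the artery reopens at two hours. The six-hour delay belongs only to the cooling, and the existing records cover the very surgery she will use. She can plan from them in the ordinary way.

1. Take the expected control mean and standard deviation from the untreated two-hour animals, with no upward adjustment.

2. Choose the smallest worthwhile difference. For 80 percent power at a two-sided 5 percent level, each group needs about 16 × (SD / difference)² + 1 rats. A difference of one standard deviation calls for 17 per group before exclusions.

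3. Randomize rats to cooling or normal temperature. Release every snare at two hours and confirm visually that flow returns.

4. Keep anesthesia, handling and feeding alike, and record temperature and glucose. Collect all brains 24 hours after onset.

5. With the slices coded, subtract the surviving ipsilateral area from the contralateral hemisphere area, multiply by slice thickness, and add across slices. Give the contralateral to ipsilateral hemisphere ratio separately as a measure of swelling.

6. Compare the two group means and report the difference with a confidence interval.

A convincingly smaller volume in the cooled rats can then be read as a benefit at 24 hours. Whether that benefit lasts requires a later endpoint.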